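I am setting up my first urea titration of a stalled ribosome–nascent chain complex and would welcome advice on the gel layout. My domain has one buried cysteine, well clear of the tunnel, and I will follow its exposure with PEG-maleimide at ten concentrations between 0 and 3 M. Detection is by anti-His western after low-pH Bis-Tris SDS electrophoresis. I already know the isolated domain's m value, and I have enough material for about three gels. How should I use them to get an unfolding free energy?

Spend two gels on finding your bands. Peptidyl-tRNA may sit lower in the middle of a urea series, because SDS does not necessarily undo the effect of the incubation. Reading straight across would lose signal or suggest a cleavage or folding event.

Incubate the series without PEG-maleimide, divide each sample and add RNase A to one portion. Load the pairs together. Digested samples that all reach the same free-chain position show that the movement is tRNA-dependent. Any remaining unevenness calls for checks on digestion, proteases and the gel. Only one protein system supports this so far, so note where your own band dips.

Use the third gel for labelling. Allow at least two hours in urea at 10 °C, give ten minutes in 2 mM PEG-maleimide, then add excess DTT. Follow the bands with individually placed boxes and take f = labelled/(labelled + unlabelled) in the linear range. Fit baseline a, amplitude b and midpoint C in f = a + bK/(1 + K), with K = exp[m([urea] − C)/RT]. Hold m at your known value, assuming it carries over, and report mC.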